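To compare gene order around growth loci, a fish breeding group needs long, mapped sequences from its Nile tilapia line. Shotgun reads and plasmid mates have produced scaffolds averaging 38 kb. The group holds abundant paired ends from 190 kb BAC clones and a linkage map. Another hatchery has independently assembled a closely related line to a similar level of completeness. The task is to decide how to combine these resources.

Each clone samples two sites 190 kb apart, so its ends lie about 190/38 = 5 scaffolds apart. Immediate neighbors are rarely linked, however many clones are read. Direct BAC scaffolding can thus produce interwoven chains, each leaving gaps for sequence held by the others. Reliable ordering requires pieces approaching 190 kb beforehand.

Now consider the second assembly. Its breaks arise partly from chance gaps in different reads, so many of its scaffolds straddle breaks in the first. Overlapping like courses of bricks, two fragmented assemblies can establish long runs, provided the genomes are collinear.

Accordingly, check collinearity on the linkage map, align the assemblies, and chain reliable hits into unique anchors. Link scaffolds that anchor consecutively on one scaffold of the other line, given two supporting pieces of evidence. Import their order, orientation and estimated separation without importing nucleotides. Apply the BAC pairs after this, and the map last.

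Shared repeats can break both assemblies together, and success in fish should not be assumed. Check that the finished span does not greatly exceed genome size.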